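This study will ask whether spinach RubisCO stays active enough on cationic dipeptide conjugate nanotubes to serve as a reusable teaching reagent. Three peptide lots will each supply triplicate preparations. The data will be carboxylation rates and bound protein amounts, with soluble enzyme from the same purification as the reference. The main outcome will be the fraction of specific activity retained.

The primary analysis will use nanotubes assembled without enzyme, pelleted at 418,000 g for one hour at 4 °C, and resuspended in fresh buffer before loading. Retention will be bound specific activity divided by soluble specific activity, reported by lot.

Growing tubes around the enzyme could confound immobilization with inhibition. Some of these conjugates inhibit bacterial RubisCO when fresh and unassembled, although their isolated tubes have little apparent effect. Whether the spinach enzyme shares this sensitivity is unsettled.

We will therefore incubate replicates for the full loading period with buffer, newly made unassembled peptide at working concentration, equivalent isolated tubes, or a peptide-free blank matched for measured pH and trifluoroacetic acid (TFA). All will be assayed without pelleting. Loss with peptide but not the blank will implicate peptide, and comparable losses will implicate TFA or acidity. Either finding keeps isolation in the protocol.

If isolated tubes remove well over half the activity, we will change scaffold or loading. We will adopt co-assembly only if fresh peptide preserves full activity and loading is reproducible.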